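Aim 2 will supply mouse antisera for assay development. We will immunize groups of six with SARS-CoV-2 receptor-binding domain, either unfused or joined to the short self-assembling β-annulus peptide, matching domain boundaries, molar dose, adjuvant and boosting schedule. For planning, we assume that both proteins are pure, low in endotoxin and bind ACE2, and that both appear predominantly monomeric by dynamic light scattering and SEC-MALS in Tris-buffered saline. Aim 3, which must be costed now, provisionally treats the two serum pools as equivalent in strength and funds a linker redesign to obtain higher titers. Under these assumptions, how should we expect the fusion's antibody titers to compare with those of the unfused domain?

The usual argument is that an assembly tag improves antibody responses by making multivalent particles. If both proteins are monomeric, with matched dose and adjuvant, their titers should be similar. Purity, low endotoxin and ACE2 binding also make contamination or gross misfolding unlikely sources of a difference.

But could the fusion win despite those sizing results? The β-annulus peptide comes from a plant virus capsid, and its assembly depends on concentration and environment. SEC dilutes the sample and can separate weak oligomers. Light scattering argues against abundant large particles in Tris-buffered saline, but says little about protein concentrated with adjuvant, crowded in tissue or held on cell surfaces. Weak interactions could produce clusters in those settings, and even a small multivalent fraction could improve B cell receptor crosslinking and lymph node retention. The peptide might also supply T cell help, though that depends on mouse strain and I would not rely on it.

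The comparator matters too. Monomeric receptor-binding domain is a fairly weak immunogen in mice, leaving considerable room for modest clustering to help. A strong adjuvant and repeated boosts could narrow the gap, but equivalence requires either that plateau or an assembly peptide that stays inert after injection. Measurements in buffer establish neither.

On balance I expect the fusion to give higher titers, plausibly severalfold or more, especially after the early doses. I am moderately confident of the direction and much less sure of the size. I would cost Aim 3 for pools of unequal strength, titrate individual sera against unfused domain before pooling, and make linker redesign contingent on the existing fusion showing no advantage.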